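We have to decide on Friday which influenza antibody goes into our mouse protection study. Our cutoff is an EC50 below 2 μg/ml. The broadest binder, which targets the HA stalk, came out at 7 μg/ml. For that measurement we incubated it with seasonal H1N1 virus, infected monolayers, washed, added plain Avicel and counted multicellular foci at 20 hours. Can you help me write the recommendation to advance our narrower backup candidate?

Retest the stalk antibody with its full concentration maintained in the overlay before you reject it. Your wash removed it just when it could have stopped infected cells from growing into countable foci. That can cost about an order of magnitude in apparent potency, enough to reverse your decision.

Run both candidates in triplicate under continuous, overlay-only and washout exposure, counting clusters of at least five cells. Base the recommendation on the continuous EC50s, provided your cutoff suits that format. Don't simply divide 7 by ten, because the penalty varies and is not established across antibodies.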